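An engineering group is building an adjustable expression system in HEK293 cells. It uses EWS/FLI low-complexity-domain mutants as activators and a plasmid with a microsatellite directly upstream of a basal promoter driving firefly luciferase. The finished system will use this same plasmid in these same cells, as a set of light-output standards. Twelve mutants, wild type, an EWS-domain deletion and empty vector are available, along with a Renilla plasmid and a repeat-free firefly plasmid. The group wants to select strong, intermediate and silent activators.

The score follows from what produces the light. Write the firefly signal as T × B × F, where T represents plasmid delivery and cell recovery, B is basal promoter output, and F is induction by the activator. Renilla is approximately proportional to T, so firefly/Renilla is proportional to B × F. With empty expression vector F is 1, and dividing by that control ratio isolates F.

F is specific to the promoter on which it is measured. This causes trouble when a bare repeat stands in for natural genes. An EWS-domain mutant can be almost silent there, yet match wild type on a native promoter and retain partial endogenous activity. Judging such natural function requires testing the two designs side by side.

Here the measured plasmid is the one that the finished system will use, in the same cells. No native promoter is being represented, so the usual single-reporter analysis gives exactly the quantity required.

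1. Transfect each activator and control with the firefly and Renilla plasmids in independent replicates, keeping total DNA constant. Check that protein levels are comparable.

2. Subtract instrument background, calculate firefly/Renilla for each well, and divide by the empty-vector ratio to obtain F.

3. Remove the uninduced contribution and scale to wild type. This gives relative activity as (F_mutant − 1)/(F_wild-type − 1), which is zero for no induction and one for wild-type induction.

4. Set the silent range from replicate variation in the EWS-domain deletion.

5. Run the repeat-free plasmid with its own empty-vector baseline to confirm that induction depends on the microsatellite.

6. Choose a silent mutant within the deletion's range, a strong activator near the top of the ranking, and an intermediate one reproducibly separated from both.

The group can adopt these activators directly and label them by their output on this plasmid.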